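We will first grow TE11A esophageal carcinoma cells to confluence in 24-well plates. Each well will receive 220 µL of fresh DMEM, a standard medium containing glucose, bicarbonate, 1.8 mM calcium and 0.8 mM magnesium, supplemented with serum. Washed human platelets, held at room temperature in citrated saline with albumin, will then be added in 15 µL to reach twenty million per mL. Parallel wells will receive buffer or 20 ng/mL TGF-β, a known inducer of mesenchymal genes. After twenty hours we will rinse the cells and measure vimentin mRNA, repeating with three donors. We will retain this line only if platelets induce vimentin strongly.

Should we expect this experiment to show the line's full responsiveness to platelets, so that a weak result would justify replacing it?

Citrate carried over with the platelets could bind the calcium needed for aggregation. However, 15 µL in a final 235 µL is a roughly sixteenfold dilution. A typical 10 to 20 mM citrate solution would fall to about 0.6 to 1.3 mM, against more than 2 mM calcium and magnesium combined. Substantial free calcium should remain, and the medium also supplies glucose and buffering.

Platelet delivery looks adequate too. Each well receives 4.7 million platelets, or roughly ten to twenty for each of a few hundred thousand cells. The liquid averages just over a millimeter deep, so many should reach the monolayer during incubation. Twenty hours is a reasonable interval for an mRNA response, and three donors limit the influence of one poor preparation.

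That settling time does mean the platelets spend a while in calcium-containing medium before reaching their target, having been stored in citrate to keep them at rest. Whether this helps or hinders induction cannot be settled from the protocol, since calcium supports both useful and untimely activation. The TGF-β wells cannot decide it either, because they bypass platelets altogether.

What is known here is empirical. Ordinary medium calcium can reduce the vimentin response to washed platelets, probably by letting them activate too soon, although that explanation is unproven. EGTA roughly matching the calcium can improve induction, but the window is narrow, and little response remains above 3 mM.

The experiment may well understate responsiveness, so a weak result alone should not condemn the line. Run an EGTA series from zero to 3.5 mM, closely spaced around 2 mM and added just before the platelets, and decide using the optimum. Include buffer and TGF-β wells at each dose to check that chelation is not itself altering the cells. Support for the exact dose is limited, so it is only a starting point.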